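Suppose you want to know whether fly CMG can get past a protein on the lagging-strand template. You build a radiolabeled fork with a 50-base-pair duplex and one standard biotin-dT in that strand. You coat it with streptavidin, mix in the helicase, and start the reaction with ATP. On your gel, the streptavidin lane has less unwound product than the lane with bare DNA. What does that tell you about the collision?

So far it tells you very little, because a product band requires CMG both to load and to travel. A bulky protein already sitting on such a short fork can cost you about half your product, apparently by getting in the way of loading.

So let the helicase go first. Give 5 nM bare fork two hours at 37°C with 50 nM CMG and 0.1 mM ATPγS. Only then saturate the biotin with your roadblock. Finally, add 2.5 mM ATP with excess free biotin and allow ten minutes at 30°C. Check by gel shift that the roadblock bound.

Run your original order and bare DNA alongside. If inhibition appears only when the roadblock goes first, you have a loading defect, although you have inferred it rather than watched it.

I would also swap streptavidin for traptavidin. Streptavidin slips off standard biotin-dT in duplex DNA, and you might credit that to CMG. It holds well on single strands, so test retention on the actual duplex, with free biotin and no helicase.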